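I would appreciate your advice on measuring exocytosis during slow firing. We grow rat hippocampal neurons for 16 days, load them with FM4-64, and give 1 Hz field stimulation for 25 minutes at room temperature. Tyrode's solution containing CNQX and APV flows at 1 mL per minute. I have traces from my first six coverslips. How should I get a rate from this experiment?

Change the solution first. FM4-64 can cling to fused membrane long enough to be taken back inside despite your flow, so your traces probably understate exocytosis. Add 1 mM Advasep-7, a dye scavenger, to the wash and to the Tyrode's that flows during baseline and all stimulation. Don't pool the new recordings with those six.

Not every lab sees the same benefit, so run FM4-64 with and without Advasep-7, plus FM2-10 with it. FM2-10 comes off membranes far more readily. If it adds no speed, clearance is probably adequate. Otherwise, improve clearance before trusting the numbers.

For each run, take a few minutes of baseline and require a loss below about 1.5% per minute. Append 100 seconds at 20 Hz, subtract whatever signal survives, and normalize to baseline. Then divide the loss per second in each 90-second window by that window's initial fluorescence. Report these values separately rather than fitting one exponential. Expect them to fall about three- to fourfold, because readily mobilized vesicles lose their dye first.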